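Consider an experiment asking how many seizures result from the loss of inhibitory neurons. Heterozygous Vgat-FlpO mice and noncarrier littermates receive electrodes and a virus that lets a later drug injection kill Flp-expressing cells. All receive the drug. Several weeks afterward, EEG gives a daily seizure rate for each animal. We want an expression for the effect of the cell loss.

Most people would subtract the noncarrier mean from the carrier mean. Write these as S and S + G + A, where S is the surgical background, G the genotype's contribution, and A ablation's effect. Subtraction leaves G + A. Operated carriers can seize unablated, so G could explain most of that difference. Its size is poorly established and needs measuring locally.

Therefore record baseline EEG in carriers, then randomize them to ablation or control treatment. Subtracting each baseline removes S + G, leaving drift D in controls and D + A after ablation. Hence A = mean ablated change − mean control change.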